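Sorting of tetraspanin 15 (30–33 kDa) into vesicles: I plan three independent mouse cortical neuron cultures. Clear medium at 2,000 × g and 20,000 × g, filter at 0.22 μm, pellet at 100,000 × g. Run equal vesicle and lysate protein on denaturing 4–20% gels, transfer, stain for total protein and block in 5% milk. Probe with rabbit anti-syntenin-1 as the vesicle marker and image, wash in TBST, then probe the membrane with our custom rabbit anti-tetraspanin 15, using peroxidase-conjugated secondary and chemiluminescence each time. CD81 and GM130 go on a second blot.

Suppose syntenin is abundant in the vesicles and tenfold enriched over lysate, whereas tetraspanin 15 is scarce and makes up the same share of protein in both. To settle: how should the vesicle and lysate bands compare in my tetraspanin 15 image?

Syntenin-1 runs at about 32 kDa, within the range of tetraspanin 15, and both primaries are rabbit antibodies used on the same membrane. TBST washing does not strip bound antibody. The syntenin primary and its peroxidase-conjugated secondary will remain, ready to light up with fresh substrate, and the second round of anti-rabbit secondary can add further signal.

Carryover would matter little if the first target were faint and the second strong, but here it is the reverse. Tetraspanin 15 alone would give two weak, equal bands at equal protein loading. Superimposed on them will be a strong syntenin signal, ten times greater in the vesicle lane. The custom antibody could conceivably recognise another protein of this size, but nothing here points to that, and even a perfectly specific antibody would leave this overlap.

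The vesicle band will therefore look much stronger than the lysate band, approaching tenfold if syntenin dominates both lanes, although the true ratio is 1:1. This would falsely suggest selective sorting, and it would repeat in all three cultures.

Probe tetraspanin 15 on its own membrane, or probe it first and move syntenin to another blot. If reuse is unavoidable, strip the membrane and confirm with secondary and substrate alone that the 32 kDa band is gone before reprobing. The two tetraspanin 15 bands should then be about equal after total protein normalisation.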